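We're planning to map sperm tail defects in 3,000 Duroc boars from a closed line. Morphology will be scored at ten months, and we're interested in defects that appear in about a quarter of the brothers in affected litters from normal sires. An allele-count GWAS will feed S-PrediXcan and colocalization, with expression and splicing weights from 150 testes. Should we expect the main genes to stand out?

You would be scoring by number of copies a condition that seems to require both. Whenever only one end of a scale responds, a trend across the whole scale understates the association, and tools that read its summary can't restore what was lost.

A quarter of brothers, from normal sires, is the familiar recessive ratio. If the allele's frequency is 0.2, theory leaves you about one third of the available chi-square. A very large effect may survive, but others could vanish, making the defects seem to have fewer causes than they do.

Test this by running 1/0/0 and 0/0/1 genotype codings alongside 0/1/2. For each variant, choose the recessive coding with the lower P value, and negate the effect if it is 1/0/0. Recessive loci should give taller peaks. If they do, use the complete recessive statistics in S-PrediXcan and colocalization, leaving the dosage weights unchanged. Stay with the summary method, since regressing the trait on predicted expression would make the test additive again. Support for this approximation comes from a single cattle breed, so check background inflation, size the windows to your line's linkage disequilibrium, and accept only significant genes with PP.H4 above 0.8.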